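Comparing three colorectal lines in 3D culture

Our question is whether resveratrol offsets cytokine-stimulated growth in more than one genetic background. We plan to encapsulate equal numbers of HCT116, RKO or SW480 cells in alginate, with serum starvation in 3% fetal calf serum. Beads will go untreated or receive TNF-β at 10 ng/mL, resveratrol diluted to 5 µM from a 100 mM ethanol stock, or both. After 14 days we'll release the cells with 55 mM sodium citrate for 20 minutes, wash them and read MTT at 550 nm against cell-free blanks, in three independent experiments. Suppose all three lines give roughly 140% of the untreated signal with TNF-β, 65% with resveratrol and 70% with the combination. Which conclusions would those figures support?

I picture a cell spending two weeks in alginate with 3% serum, growing slowly into a cluster. Both the cytokine and resveratrol can reach it through the gel. The accompanying ethanol is only 0.005%, far too little to plausibly explain a 35% loss of signal.

The cell then spends twenty minutes in citrate while calcium is stripped from the gel and its junctions loosen. Could that change what I measure? This is a brief, ordinarily well-tolerated release, shared by every group. To create the pattern, it would have to selectively destroy a third to a half of the resveratrol-treated cells, which seems unlikely. Short-lived signalling may fade during washing, but the population accumulated over fourteen days remains.

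Next the cell reduces MTT. Free resveratrol has been washed away, so direct chemical interference should be negligible. Altered metabolism per cell, or quiet cells inside larger clusters, could shift the percentages, so I wouldn't treat them as exact counts. At 5 µM, though, I doubt that metabolism alone explains a twofold gap between cytokine and combination wells in all three lines. A count of the released cells would check that easily.

I would take the figures to support the intended conclusion, with growth measured as viable, metabolically active cell mass. TNF-β raises the signal by 40% alone but by only about 8% in the presence of resveratrol. Independent proportional effects would predict about 91% for the combination, so 70% suggests that resveratrol blunts the cytokine response as well as lowering basal growth, provided that gap exceeds the experimental scatter. Seeing this in HCT116, RKO and SW480 shows that it is not confined to one genetic background. It does not identify the pathway or distinguish slower division from increased death.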